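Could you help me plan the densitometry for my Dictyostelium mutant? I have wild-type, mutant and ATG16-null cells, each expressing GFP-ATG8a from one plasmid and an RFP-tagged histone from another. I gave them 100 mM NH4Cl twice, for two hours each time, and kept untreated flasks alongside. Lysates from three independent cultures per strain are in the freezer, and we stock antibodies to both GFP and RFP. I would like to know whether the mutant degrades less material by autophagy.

Your samples call for the standard free GFP measurement. The choice of band needs rethinking when RFP and GFP are fused in one chain with ATG8a. In NH4Cl-treated Dictyostelium, that reporter can yield a joined RFP-GFP fragment of about 54 kDa with no detectable free GFP, so scoring 27 kDa would miss a defect. Your RFP is on a histone, made as a separate protein. Your ATG8a carries GFP alone and cannot release a joined pair.

Here is how I would proceed.

1. Work out the expected masses from your plasmid map, including the linker. GFP-ATG8a should be a little over 40 kDa and free GFP about 27 kDa.
2. Load equal amounts of protein, placing all three strains from one replicate on the same gel with their untreated partners. NH4Cl slows lysosomal digestion, which can help the released GFP persist long enough to be seen.
3. Probe the uncut membrane with anti-GFP and choose an exposure in which neither band is saturated. You can leave out anti-RFP, since it would report only the histone.
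4. Measure the two bands and subtract local background from each.
5. For every lane, calculate free GFP / (free GFP + GFP-ATG8a).
6. Look at the controls first. Treated wild type should give a clearly higher fraction than treated ATG16-null cells, though the null need not reach zero. If the two are alike, check the treatment and look for proteolysis during lysis before interpreting the mutant.
7. Compare mutant with wild type under the same treatment, and plot the value from each independent culture.

A consistently lower fraction in the mutant would support reduced autophagic degradation. Describe it as a relative difference, because the amount of GFP on the blot depends on both its release and its later destruction.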